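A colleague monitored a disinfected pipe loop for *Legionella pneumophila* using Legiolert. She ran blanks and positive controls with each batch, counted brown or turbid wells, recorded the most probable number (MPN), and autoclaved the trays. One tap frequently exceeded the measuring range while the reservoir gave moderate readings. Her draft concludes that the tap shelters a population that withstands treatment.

The conclusion is premature because nothing identifies the growth. Another species colonizing that tap could fill tray after tray, with flawless controls and true positives in the reservoir. She should relabel her readings as presumptive and collect about a liter from each point again.

The essential change is to test random large and small positive wells from every tray by species-specific PCR, under BSL-2 containment, before autoclaving. If all n confirm, she can report the MPN and n. The one-sided 95% lower bound on the genuine fraction is then 0.05^(1/n), or 74% for ten wells. Any failure requires testing the remainder and recalculating from confirmed wells, or calling the tray unquantifiable. Because MPN is nonlinear, a percentage correction will not work.

She should also culture PCR-negative wells on BCYE agar, retest colonies, and identify recurring interferents by 16S sequencing. Plates and qPCR from the concentrated leftover water provide a cross-check.

Only confirmed results can support a verdict on disinfection. Exposing false positives would not itself demonstrate success.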